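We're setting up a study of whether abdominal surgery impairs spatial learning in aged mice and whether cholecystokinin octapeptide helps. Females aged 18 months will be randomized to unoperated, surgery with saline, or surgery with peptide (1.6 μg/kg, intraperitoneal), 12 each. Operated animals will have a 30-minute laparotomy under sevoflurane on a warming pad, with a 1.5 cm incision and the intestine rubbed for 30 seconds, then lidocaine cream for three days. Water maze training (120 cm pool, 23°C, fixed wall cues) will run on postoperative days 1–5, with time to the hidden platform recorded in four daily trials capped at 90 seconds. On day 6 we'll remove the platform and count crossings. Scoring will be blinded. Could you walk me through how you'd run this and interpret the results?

Escape time depends on both the route taken and the speed of swimming, so the first concern is that a sore abdomen, or the peptide, could change the scores without changing memory. A mouse swimming 20% slower takes 25% longer over the same route and has fewer chances to cross the platform site. Turning a 30-second escape into a 45-second one, however, would require losing a third of its speed. A small incision and brief intestinal handling spare the limbs, and mice usually move about within hours. Some slowing on days 1–2 is plausible, but a loss that large on days 4–6 is unlikely in animals recovering normally. Cholecystokinin octapeptide can briefly reduce feeding and activity, but it is cleared within minutes, so this low dose should scarcely affect swimming if given well apart from testing.

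The other concern is that aged mice with fresh wounds may chill or suffer wound opening in 23°C water. Four trials total at most six minutes of swimming daily, so secure closure, daily inspection, and drying and warming between trials should contain this. Lidocaine cream belongs after each session, and animals with open wounds should be withdrawn.

The study can run as planned. Fix the dosing schedule beforehand, vary the start positions, interleave the groups, and video-track every trial so that speed and path length accompany latency. Analyse daily mean latency with a repeated-measures model and day 6 crossings as counts, supported by time in the target quadrant. Slower learning and fewer crossings in saline-treated than in unoperated mice would indicate spatial impairment from the operation, including its anaesthetic, while better scores with peptide than with saline would indicate benefit. Speeds will probably be similar, leaving that reading intact. If they unexpectedly differ, base the conclusion on path length and quadrant preference.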